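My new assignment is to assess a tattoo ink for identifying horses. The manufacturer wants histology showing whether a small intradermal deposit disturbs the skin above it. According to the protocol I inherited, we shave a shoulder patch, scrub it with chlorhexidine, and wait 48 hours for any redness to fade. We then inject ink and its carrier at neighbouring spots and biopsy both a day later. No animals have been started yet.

What worries me is the state of that patch before any ink goes in. Faded redness tells me little, since a horse's skin can remain ulcerated and inflamed microscopically three days after a shave and scrub. I should expect this under the carrier spots as well. I could wrongly blame the ink for an ulcer, or wrongly clear it because both spots look equally bad.

The most useful change is to protect the surface. I will replace the early shave with careful clipping and shave only as we are about to biopsy. The evidence here is slim: the timing change is untried, and the roles of blade and antiseptic have not been separated. A few preliminary punches will show whether my version leaves the epidermis whole.

Ink and carrier spots must be prepared and anaesthetised alike. I will add punches from prepared, uninjected skin and from undisturbed coat, plus carrier-only horses. Using coded slides, I will score epidermis, papillary dermis and reticular dermis separately, although pigment will limit blinding. I will blame the ink only for ulceration beyond the prepared controls, and withhold any safety claim if those controls are themselves ulcerated.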